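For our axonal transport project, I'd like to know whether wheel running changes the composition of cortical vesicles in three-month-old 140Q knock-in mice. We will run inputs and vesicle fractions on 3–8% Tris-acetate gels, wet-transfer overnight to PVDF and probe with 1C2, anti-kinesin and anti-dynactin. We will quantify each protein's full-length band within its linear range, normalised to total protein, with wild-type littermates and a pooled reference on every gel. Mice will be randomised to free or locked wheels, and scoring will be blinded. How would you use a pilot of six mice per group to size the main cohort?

Six mice per group can give you a usable estimate of scatter, but only a very loose estimate of the running effect. Sizing the cohort on the observed difference would risk underpowering it whenever the pilot happened to look good. Even the pooled standard deviation is uncertain, with the true value plausibly between 0.7 and 1.75 times your estimate.

The assay itself looks fit to supply that number. Saturated bands could compress differences and make the scatter look deceptively small, but you are working within the linear range. Incomplete transfer of huntingtin is addressed by the gel and overnight transfer, and the pooled reference links gels once the samples outnumber the lanes. Because 1C2 prefers expanded polyglutamine, wild-type lanes serve as a specificity control for that band and cannot tell you about normal huntingtin. This does not harm the comparison of running and locked knock-ins. Aggregation could drain the soluble signal in old animals, but is unlikely to remove much full-length cortical protein at three months. Mice will also run different distances, but that variation belongs in your estimate, since wheel access is what you randomise.

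Run the pilot as planned, treating each mouse as one observation. For each protein, take natural logs of the normalised vesicle signal and pool the within-group standard deviations of the two knock-in groups. Multiply by 1.3, roughly an upper 80% confidence limit, and choose the smallest change that would matter biologically. For 80% power at a two-sided 5% level shared across three proteins, the number per group is about 21 times the squared ratio of that inflated deviation to the log fold change, plus two. A pilot deviation of 0.15 and a 25% increase, for example, give about 18 mice per group. Use the largest of the three answers.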